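Dear colleague,

A deletion pulldown is supposed to confirm where a partner binds: remove the site and recover less. With talin, which folds back on itself, deleting a proven binding domain can recover more, possibly because the protein opens and exposes other sites.

Immunologists meet an equally odd ordering. Infected mice stripped of both main T-cell subsets can survive better than mice missing just one. The mechanism is unknown, but in both fields what remains behaves differently after a removal, so taking more away needn't leave less function. That bears on your plan.

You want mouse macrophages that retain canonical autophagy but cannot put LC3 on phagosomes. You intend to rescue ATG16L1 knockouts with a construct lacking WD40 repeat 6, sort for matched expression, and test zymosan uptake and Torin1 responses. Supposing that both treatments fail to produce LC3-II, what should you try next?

You would be keeping most of a unit and trusting it to stay harmless. Like the lone T-cell subset, your six remaining repeats might instead cause trouble, making you think that the pathways are inseparable.

In HeLa cells, a single-repeat deletion can abolish canonical lipidation and prevent FIP200 binding despite an intact site. Whole-domain removal is milder, yet can delay induction by hours and suppress basal turnover. Other groups find it nearly harmless, so macrophages need their own test.

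Skip the other repeats. Try the equivalent of K490A, which should impair phagosomal lipidation while sparing the Torin1 response. Run full-length, knockout and whole-domain deletion controls alongside it, sampling from 0 to 24 hours with and without bafilomycin, and compare untreated protein turnover separately.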